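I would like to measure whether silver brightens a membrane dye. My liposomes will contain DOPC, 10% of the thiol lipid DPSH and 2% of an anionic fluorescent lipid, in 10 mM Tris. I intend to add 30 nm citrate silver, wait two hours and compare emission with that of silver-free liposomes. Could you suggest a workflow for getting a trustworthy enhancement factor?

Enhancement needs the metal close to the dye, so establish attachment first. Your vesicles are negative and repel 12 nm citrate gold, which remains unbound despite the thiols. Citrate silver is also negative and may behave likewise, in which case unchanged emission would tell you little.

Mix a pilot batch for 2 h, then run dynamic light scattering on it, on the vesicles and on the silver. Look for a Z-average larger than the bare vesicles', polydispersity at or under about 0.2, and no separate silver peak. Do not judge by the main peak, which can grow without binding. If those signs appear along with a plasmon red shift, keep your procedure.

Otherwise, make the vesicles positive by replacing DOPC with cationic DOTAP to 25% of total lipid mass. This works for gold and is worth trying for silver. Hold the lipid-to-metal ratio constant, repeat the checks and use identical lipids in your silver-free reference. Add a thiol-free batch if you intend to report covalent binding.

Prepare both formulations now, and measure enhancement only on one that passes.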